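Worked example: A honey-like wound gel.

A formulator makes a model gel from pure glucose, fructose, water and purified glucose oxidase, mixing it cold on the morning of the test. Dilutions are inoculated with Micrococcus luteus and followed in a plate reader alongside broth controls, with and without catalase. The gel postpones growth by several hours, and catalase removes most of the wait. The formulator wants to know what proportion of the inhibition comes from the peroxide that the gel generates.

The usual approach credits everything catalase removes to peroxide. Its flaw appears in materials containing methylglyoxal, such as manuka honey, because catalase can ease that compound's inhibition too. Those materials require matched methylglyoxal controls with and without the enzyme.

This gel is freshly mixed from pure ingredients that do not include methylglyoxal, so the usual approach is sound. Time each culture to 10% of the untreated maximum optical density, and subtract the corresponding broth control's time to obtain its delay, D. The peroxide share is [D(gel) − D(gel + catalase)]/D(gel).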